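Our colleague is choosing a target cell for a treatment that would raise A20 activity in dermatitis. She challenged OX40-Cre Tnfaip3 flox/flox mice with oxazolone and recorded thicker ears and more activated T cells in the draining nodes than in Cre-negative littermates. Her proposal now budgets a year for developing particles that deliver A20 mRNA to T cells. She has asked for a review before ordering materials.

The choice of target cell is not yet supported. OX40-Cre recombines extensively in healthy epidermis and hair follicles, so these animals may lack A20 in keratinocytes too. Inflamed skin can activate perfectly normal T cells, which means the node data do not settle the matter. She could spend a year delivering to the wrong cell.

She should first measure Tnfaip3 deletion in sorted keratinocytes and T cells, because the published evidence rests on reporter imaging and a single floxed gene. Unless her allele is spared in keratinocytes, she should give irradiated, congenically marked, Cre-negative hosts either Cre-positive flox/flox marrow or Cre-positive marrow with wild-type Tnfaip3. In parallel, mutant and control hosts should receive wild-type marrow. She can apply oxazolone after eight to twelve weeks, once chimerism is confirmed.

If the excess swelling follows the donor, and purified T cells reproduce it in Cre-negative recipients, the proposal has a basis. If it follows the host, she should investigate the epidermis as the target. The order should wait for that answer.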